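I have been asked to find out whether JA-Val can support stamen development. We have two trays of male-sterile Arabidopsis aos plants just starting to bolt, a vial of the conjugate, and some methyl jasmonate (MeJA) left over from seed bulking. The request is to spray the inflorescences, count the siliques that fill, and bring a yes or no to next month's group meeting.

What would entitle me to say no? I would need to see a conjugate known to be active succeed by the same route. Yet JA-Ile, the hormone itself, essentially fails as a spray. MeJA works reliably, but it is volatile and probably reaches anthers that polar conjugates cannot. Finding JA-Val in ground-up flowers would not prove delivery either.

So the vial stays closed while I run a pilot. I will spray six plants per group daily for two weeks with 0.1% Tween-20 vehicle, 500 µM JA-Ile or 440 µM MeJA, keeping the MeJA plants elsewhere. The evidence on sprays is thin, so this also checks our own formulation.

If only MeJA rescues, I will try placing JA-Ile inside buds, an unproven route. Once it rescues repeatedly, JA-Val gets identical treatment beside all three controls, scored as responding plants and siliques per plant. I should also sow aos gh3.10 jar1, since plain aos could turn released jasmonic acid into JA-Ile.

If neither conjugate rescues, my answer at the meeting is "inconclusive."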